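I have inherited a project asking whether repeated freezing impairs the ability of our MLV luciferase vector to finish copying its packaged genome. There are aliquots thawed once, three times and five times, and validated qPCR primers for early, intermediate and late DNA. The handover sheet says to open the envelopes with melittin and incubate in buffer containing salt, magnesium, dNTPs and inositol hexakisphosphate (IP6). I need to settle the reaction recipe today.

My comparison depends on long DNA, and this recipe would probably give very little even from undamaged particles. It lacks millimolar ribonucleotides, so I could mistake a poor mix for freezing damage.

I will include 6.7 mM neutralized ATP. CTP would do equally well. Our spare GTP and UTP would not, and neither would extra IP6. Those keep cores together without bringing back full activity, which also rules out core recovery as my readout.

My other final concentrations will be 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6 and 6.25 µg/mL melittin, with dATP, dCTP, dGTP and dTTP at 52, 60, 46 and 80 µM. ATP exceeds magnesium, but the mix works that way, so I won't compensate without testing.

After DNase treatment and inactivation, I will incubate for ten hours at 37 °C, column-purify the DNA and run qPCR. The evidence for this requirement comes from one buffer system, so I will first try the once-thawed material with and without ATP.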